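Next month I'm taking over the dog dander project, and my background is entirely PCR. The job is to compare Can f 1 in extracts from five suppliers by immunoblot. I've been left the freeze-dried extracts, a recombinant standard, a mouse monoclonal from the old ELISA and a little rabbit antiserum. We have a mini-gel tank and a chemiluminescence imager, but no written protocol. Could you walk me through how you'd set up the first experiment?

I'd first find out which antibody works on a blot, since ELISA monoclonals often need folded protein, though some see the natural protein on blots only after reduction.

Reconstitute the extracts as directed, measure protein and freeze aliquots. On 15% gels, run 10 µg of each, 50 ng of standard and a prestained ladder. Heat samples in SDS buffer for five minutes at 95°C, with and without 50 mM DTT, making both sets for each antibody.

Transfer to 0.2 µm nitrocellulose (100 V, one hour, chilled), borrowing a transfer module if necessary. Check with Ponceau, then block for an hour in 5% milk in TBST. Incubate overnight at 4°C with monoclonal (1 µg/mL) or antiserum (1:2,000). Wash, add matching HRP secondary (1:10,000, one hour), wash again and image with ECL.

Expect bands around 20 to 25 kDa. Choose the condition that works best on the extracts, since the recombinant can show up even when natural protein is missed. Then compare suppliers using a standard curve, treating amounts as relative.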